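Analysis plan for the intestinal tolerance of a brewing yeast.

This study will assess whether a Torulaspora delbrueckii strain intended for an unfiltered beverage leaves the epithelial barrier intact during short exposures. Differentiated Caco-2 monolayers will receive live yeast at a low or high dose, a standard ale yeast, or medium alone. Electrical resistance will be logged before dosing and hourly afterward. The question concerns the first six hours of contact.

Tolerance will be judged by tracer flux. Live yeast can elevate resistance throughout this window, possibly through surface buildup, and hide junction opening. Because this is unconfirmed for our species, both readouts will be compared, but only pre-dose resistance will count as evidence of integrity.

Lucifer Yellow (1 mg/mL) will accompany each apical treatment. Basal fluorescence will be recorded at dosing and hourly for eight hours, allowing for slow accumulation. The outcome is 100 times the treated fluorescence increase divided by the medium-control increase. Values reliably exceeding 100 will indicate leakage, even if resistance rises.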